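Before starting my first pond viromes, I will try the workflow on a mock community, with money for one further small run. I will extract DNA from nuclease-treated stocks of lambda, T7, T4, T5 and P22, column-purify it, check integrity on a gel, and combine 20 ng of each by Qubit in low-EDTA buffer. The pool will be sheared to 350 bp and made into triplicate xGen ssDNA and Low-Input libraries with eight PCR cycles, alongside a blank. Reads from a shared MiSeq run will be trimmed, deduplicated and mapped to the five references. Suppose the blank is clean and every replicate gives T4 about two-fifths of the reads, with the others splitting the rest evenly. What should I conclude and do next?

Equal masses sheared to the same size should give about a fifth of the reads each, so T4 would be up roughly 2.7-fold against each neighbour. Its genome happens to be two-fifths of the summed reference length, which would fit deduplication exhausting the available start positions. But T5 should then take nearly 30%, and paired reads at this depth are unlikely to use up the possible fragment coordinates.

Residual host DNA or degradation would have to penalise four separate stocks almost identically. Amplification could favour AT-rich T4, but eight cycles leave limited room for that, and T5, also AT-rich, shows no gain. The clean blank argues against reagent contamination, while the triplicates all come from one pool and would faithfully repeat any error in making it.

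What sets T4 apart is its glucosylated hydroxymethylcytosine. If that hindered the polymerase, I would get fewer reads. However, my 20 ng is really a fluorescence reading, which assumes that every DNA offers as many dye sites, and lights them as brightly, as the standard. If modified DNA gives less signal, I would pipette extra T4 and the libraries would correctly report the excess. That seems the likeliest risk, though I am unsure it could explain the whole difference. Absorbance depends much less on the modification, so it can separate an input error from a library bias.

I will hold the remaining run and compare A260 with Qubit on all five purified stocks, provided they are concentrated enough for clean spectra. If T4's absorbance-to-Qubit ratio is two to three times the others', I will recalculate the expected shares and take the workflow unchanged to the ponds. If the ratios match, library bias remains open, and a pool remade by absorbance gets a small share of that run.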